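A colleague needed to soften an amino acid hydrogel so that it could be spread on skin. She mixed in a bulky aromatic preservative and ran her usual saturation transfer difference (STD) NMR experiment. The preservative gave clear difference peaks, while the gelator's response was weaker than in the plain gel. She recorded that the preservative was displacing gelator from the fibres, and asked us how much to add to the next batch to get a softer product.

Most people would start by raising the dose, but that could make the batch firmer. Displacement assumes a fixed number of sites, whereas fibres can grow by taking in the preservative, however bulky or visibly exchanging it is. Gelator STD falls when the dissolved pool expands, but also when release slows, so it can accompany softening, stiffening or neither.

Before choosing a dose, she should prepare gels with and without preservative at equal gelator concentration. Once their signals settle, fully relaxed proton spectra against a coaxial standard give solid fraction = 1 − visible concentration/total concentration. She should then record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra of the wet gels to see what is rigid.

Broad preservative peaks with more solid gelator would suggest co-assembly and possible stiffening, the opposite of her aim. No rigid preservative and an unchanged solid fraction would suggest surface contact. More dissolved gelator would give her grounds to expect softening. These patterns rest on limited evidence, so rheology should set the final dose.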